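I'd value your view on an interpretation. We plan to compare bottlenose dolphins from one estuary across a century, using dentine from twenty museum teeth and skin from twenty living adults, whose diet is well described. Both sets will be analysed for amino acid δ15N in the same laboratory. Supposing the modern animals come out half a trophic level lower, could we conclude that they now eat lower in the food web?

Most people would ask about a century of sewage shifting the baseline, but amino acid analysis provides a baseline reference within each sample. What troubles me is that the material changes along with the date. A conversion that suits one material may be offset in another, and that offset then passes for a difference between groups. Here, dentine versus skin could create your decline or conceal a larger one, so you couldn't yet claim a dietary shift.

In Norwegian killer whale skin, proline gives sensible positions through TP = 1 + (Pro − Phe − 3.1)/4.5. Yet labs report mixed agreement, species can be misranked, and limited dentine data suggest that even diet groups can swap places.

Obtain modern teeth from the same population and compare dentine with dentine. First check that they give roughly one plus the diet-weighted mean prey position. For a modest change, try clustering multi-amino-acid profiles within that tissue, rather than trusting threonine alone.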